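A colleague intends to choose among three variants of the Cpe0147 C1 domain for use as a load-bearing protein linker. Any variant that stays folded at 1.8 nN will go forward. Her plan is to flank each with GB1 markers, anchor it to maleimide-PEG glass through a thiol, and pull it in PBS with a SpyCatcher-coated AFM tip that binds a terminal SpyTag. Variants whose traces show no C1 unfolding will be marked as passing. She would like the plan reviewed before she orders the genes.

The pass rule works only if the tethers reach 1.8 nN. A variant that would unfold at 1.6 nN looks flawless when every tether detaches below that force, so all three could pass without being tested.

The choice of pickup adds to that risk. Bench experience with these anchors is that SpyTag/SpyCatcher gives a lower maximum detachment force than reversible Fgβ/SdrG, which can be expected to exceed 2 nN. The covalent bond itself may not be responsible, since the polyprotein and tip protein differ as well, and she should not count on the gap being any particular size.

She should order the variants with Fgβ, coat the tip with SdrG, and set the force range from a pilot. She should then keep only single tethers showing every GB1 step, and compare variants at matched loading rates, calculated as retraction speed times the slope of force against piezo displacement just before rupture. My recommendation is to change the handle now and pass a variant only on traces that reach 1.8 nN with the domain still folded.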